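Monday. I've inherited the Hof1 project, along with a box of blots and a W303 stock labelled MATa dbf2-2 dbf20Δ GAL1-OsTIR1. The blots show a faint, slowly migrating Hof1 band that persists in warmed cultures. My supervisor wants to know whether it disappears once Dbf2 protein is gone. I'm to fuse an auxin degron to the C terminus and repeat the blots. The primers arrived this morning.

Before I transform anything, what keeps this strain alive? Only a damaged Dbf2. A C-terminal miniAID pushes it below what the cell needs, with no inducer present. Dropping from three repeats to one won't save me, since that is lethal too. I'd be screening wrong integrations and suppressors.

So I need to lower the demand for Dbf2 first. It helps free Cdc14 from the nucleolus, and dominant CDC14-TAB6-1 loosens that tether. I'll integrate that allele and sequence it. Next comes 3×miniAID-kanMX, selected on YPD with G418 at 25°C, and more sequencing in case recombination repaired dbf2-2.

Will the switch still work? It should. I'll spot clones and parent at 30°C on YPD and on 2% raffinose, 1% galactose with or without 0.25 mM auxin. Only tagged cells given both inducers should fail.

I'll pick my harvest time from a Dbf2 western time course. Loosened Cdc14 could itself alter that Hof1 band, so every control gets the bypass, with temperature, sugar, auxin and cell-cycle stage matched.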